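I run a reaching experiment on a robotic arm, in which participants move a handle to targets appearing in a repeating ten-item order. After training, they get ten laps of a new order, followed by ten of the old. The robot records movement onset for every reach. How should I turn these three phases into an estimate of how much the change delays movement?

Split the phases into laps before averaging. People can start adapting within two or three laps and need similarly long to readjust, so whole-phase contrasts probably understate the delay from both sides.

Preselect the first 20 predictable new-order reaches, and subtract late training's median correct onset latency from theirs. Measure adaptation separately as early minus late new-order latency, using equal windows and subtracting training's equivalent drift. Score recovery separately, keeping the first three return laps out of baselines.

These windows are unvalidated, so plot every lap, and prefer whole-phase scoring if the new-order curve is flat.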